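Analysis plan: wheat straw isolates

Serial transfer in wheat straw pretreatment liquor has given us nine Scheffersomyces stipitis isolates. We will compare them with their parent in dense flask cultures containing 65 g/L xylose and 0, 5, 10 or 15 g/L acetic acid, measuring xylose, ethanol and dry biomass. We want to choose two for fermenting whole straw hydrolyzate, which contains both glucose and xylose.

Preculture sugar will be an experimental factor. In whole hydrolyzate, cells use glucose first and then induce xylose metabolism under acid stress. Growing every inoculum on xylose would skip that transition and could put an isolate that excels at it below the parent.

All ten strains will be grown separately on 50 g/L glucose and 50 g/L xylose in otherwise identical defined medium. We will harvest at the same growth stage with sugar remaining, wash without sugar, and pitch promptly at OD 45, matching pH and aeration.

The endpoint is q = fall in xylose concentration / (time × mean biomass concentration). A shared window will begin at pitching, to include lag, and close before any flask exhausts its xylose.

At each acid level, we will report two parent-relative rankings, ethanol yields and the ratio q(glucose-grown)/q(xylose-grown). Evidence for rank reversal is limited, so we will test the strain × preculture interaction before any pooling. If the rankings conflict, the glucose-grown one will decide. Both finalists will then be checked in straw hydrolyzate for specific and volumetric rates.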